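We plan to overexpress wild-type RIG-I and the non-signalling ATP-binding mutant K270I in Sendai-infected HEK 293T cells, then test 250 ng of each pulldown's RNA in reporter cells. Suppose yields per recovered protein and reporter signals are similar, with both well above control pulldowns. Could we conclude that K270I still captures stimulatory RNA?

Altering a protein that chooses among competing partners can let the commonest one swamp it. Something comparable probably happens in DNA-break labelling, where natural nucleotides beat fluorescent ones to the enzyme. For RIG-I, the troublesome variant is E373Q, which binds ATP but cannot hydrolyse it. It probably becomes trapped on host RNA, and its catch is essentially inactive, beyond anything dilution explains.

Your variant has a different defect. K270I is impaired in ATP binding and is known to recover RNA about as stimulatory as wild type does.

So yes, the straightforward reading holds. Subtract the control background, present activity alongside yield, and report that K270I captures stimulatory RNA despite being unable to signal.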